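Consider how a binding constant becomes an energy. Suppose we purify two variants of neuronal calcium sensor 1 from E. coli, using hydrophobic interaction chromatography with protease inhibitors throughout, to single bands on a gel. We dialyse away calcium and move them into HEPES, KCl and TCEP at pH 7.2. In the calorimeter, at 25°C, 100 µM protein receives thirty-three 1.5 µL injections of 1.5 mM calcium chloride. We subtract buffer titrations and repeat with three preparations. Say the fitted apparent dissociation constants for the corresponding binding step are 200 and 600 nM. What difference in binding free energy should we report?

I start from ΔG° = RT ln(Kd/1 M), so the difference depends only on the ratio of the constants, provided both describe intact protein under the same conditions.

Could degradation during the run undermine that? Thirty-three injections take roughly one to two hours at 25°C. These are compact proteins, purified to single bands with inhibitors present. Although the calcium-free form is more flexible, a substantial fraction would have to become fragments with altered affinity to produce a threefold shift, consistently across three preparations. I think that unlikely, and a gel of the recovered sample would check it easily.

I also wonder whether binding is too tight to fit. Protein concentration divided by Kd gives about 500 and 170 per site, which is high but workable. Assuming a 200 µL cell, the injections supply roughly 3.7 calcium ions per protein, enough to cover the three functional sites.

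I would report ΔΔG° = RT ln(600/200) = 2.48 × 1.10 ≈ 2.7 kJ/mol, or 0.65 kcal/mol, with the 600 nM variant binding less favourably. The individual values are about −38.2 and −35.5 kJ/mol. I would label this an apparent difference for that step at 25°C and pH 7.2, since it includes any coupled conformational change.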